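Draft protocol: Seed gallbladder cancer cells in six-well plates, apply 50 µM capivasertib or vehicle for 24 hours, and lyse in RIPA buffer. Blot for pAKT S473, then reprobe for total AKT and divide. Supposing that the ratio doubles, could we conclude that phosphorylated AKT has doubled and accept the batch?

Comments: The divisor is exposed to the treatment, and anything that depresses a divisor enlarges the quotient. In bacteria, an activated regulator can likewise repress a supposedly constant reference promoter, making other promoters look stronger.

Here the vulnerable reference is total AKT, which this regimen can lower. Halving it would double your ratio with pAKT unchanged, so neither conclusion follows. Revise as follows.

1. Judge loading by actin, and express each band separately against it.
2. Run about three pilots, checking viability, to fix limits and pAKT's direction, which is usually upward.
3. Accept evenly loaded batches with pS6 below vehicle, confirmed by pGSK3β.
4. Permit lower total AKT without demanding it.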